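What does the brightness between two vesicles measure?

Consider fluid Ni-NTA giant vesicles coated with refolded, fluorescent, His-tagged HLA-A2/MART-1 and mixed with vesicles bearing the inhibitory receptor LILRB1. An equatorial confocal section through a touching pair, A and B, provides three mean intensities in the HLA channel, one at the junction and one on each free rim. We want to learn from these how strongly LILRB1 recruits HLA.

After background subtraction, intensity is approximately proportional to surface density. For densities a and b, the free rims give ka and kb.

The microscope cannot resolve the junction's two membranes, so I(contact) = k(a + b + x), where x is the extra protein trapped there. Hence:

R = I(contact) / [I(free A) + I(free B)] = 1 + x/(a + b).

Without trapping, R = 1, which a lipid dye should confirm.

Nothing in this expression identifies what does the trapping. Assigning x to LILRB1 assumes that x vanishes without it. Yet refolded, labeled class I MHC can itself hold vesicles together and gather between them, although similarly anchored CD2 or CD58 alone does not. That observation comes from one laboratory, and its cause is unsettled, so the receptor-free term has to be measured.

Therefore, first determine R for HLA vesicles alone, at matched loading, in at least three preparations. Because a mixture contains both HLA–HLA and HLA–LILRB1 pairs, its pooled mean blends two different interactions. Label the populations differently, and report each pair type separately alongside the HLA-only baseline.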